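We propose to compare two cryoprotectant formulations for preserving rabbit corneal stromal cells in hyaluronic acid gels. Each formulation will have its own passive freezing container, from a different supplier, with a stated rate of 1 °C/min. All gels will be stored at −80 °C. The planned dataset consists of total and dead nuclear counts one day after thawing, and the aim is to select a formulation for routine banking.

Freeze both formulations in one container, using one gel batch, and assess recovery through 96 hours. Equally rated containers can differ threefold in cooling time, and in some stem cell gels next-day viability conceals weak secretion and later death. Both justify precautions here.

Log a dummy vial under full load, targeting about 30 minutes from −10 to −40 °C. At 24 and 96 hours, compare dead fraction, shrinkage-corrected cell numbers and a normally secreted protein against unfrozen gels. Select the formulation that best combines stable survival, growth and accumulating secretion.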